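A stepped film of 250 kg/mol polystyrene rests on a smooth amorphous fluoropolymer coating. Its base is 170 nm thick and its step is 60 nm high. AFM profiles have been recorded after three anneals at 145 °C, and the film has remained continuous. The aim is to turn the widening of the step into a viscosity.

The telling detail is that these long chains form a film thinner than their expected slip length, b.

Curvature creates a pressure p = −γ∂²h/∂x², with γ the surface tension. Take a stress-free top and a wall velocity equal to b times the wall shear rate. Integrating the velocity gives the flux −(h³/3 + bh²)(∂p/∂x)/η, where η is viscosity. Conserving volume, with v = γ/η, yields

∂h/∂t = −(v/3)∂/∂x[(h³ + 3bh²)∂³h/∂x³].

Slip therefore multiplies the rate by about 1 + 3b/h₀, where h₀, the base plus half the step, is 200 nm.

Although slow flow suppresses slip, b here plateaus near 300–350 nm above roughly 100 kg/mol. Its scale is monomer size times monomers between entanglements, and only short chains give tens of nanometres. Slip thus carries most of the flux, and a no-slip fit would underestimate η about sixfold while looking good.

Anneal an identical film on bare silicon alongside a coated sample, fit v there with b = 0, then fix v and fit b on the coating. Because the equation formally assumes b ≪ h, check that profiles collapse against x/t^(1/4).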